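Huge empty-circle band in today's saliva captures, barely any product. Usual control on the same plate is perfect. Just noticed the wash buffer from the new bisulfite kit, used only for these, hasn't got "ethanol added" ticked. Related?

Very likely, yes. Wash concentrate without ethanol strips DNA off the column, leaving the probes almost no template, so empty circles dominate. Assuming your control was converted earlier, it clears the capture reagents but says nothing about the new kit.

Ask whoever opened the bottle, and compare its liquid level with the stated concentrate volume, since adding ethanol usually increases it severalfold. Then measure a few eluates alongside an older good conversion, using a single-stranded DNA assay or converted-DNA qPCR. A double-stranded assay will read low regardless.

If ethanol was omitted, the DNA went out with the washes, so reconvert from the original extracts. Use a fresh, correctly made bottle, or add ethanol scaled to the concentrate remaining. Try two saliva samples and a known good DNA before committing the rest.

If ethanol was added, that same test separates the alternatives. If everything fails, suspect the kit or ethanol carryover, and try a dry spin or the previous kit. If only saliva fails, suspect too little human DNA, since bacterial DNA inflates the reading, or inhibitors. Quantify by human-specific qPCR and raise the input, or bead-clean before conversion.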